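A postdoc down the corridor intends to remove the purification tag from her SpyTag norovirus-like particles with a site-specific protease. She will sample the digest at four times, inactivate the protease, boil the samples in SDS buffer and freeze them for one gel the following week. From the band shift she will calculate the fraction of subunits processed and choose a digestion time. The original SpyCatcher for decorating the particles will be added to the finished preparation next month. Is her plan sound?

Her plan is sound. Frozen gel samples and SpyTag particles do bring a real problem to mind: when original SpyCatcher and these particles share a boiled sample, prolonged storage inflates the apparent coupling efficiency. That knowledge comes from bench practice rather than the literature, and it is the reason to load coupling samples straight after heating.

The problem requires both partners to be in the tube. Her samples contain particles, protease and the released purification tag, while SpyCatcher does not enter the work until next month. However late coupling comes about, it cannot occur without a Catcher for SpyTag to join. The shift she is measuring reports cleavage, and she is inactivating the protease at each time point.

She should freeze the four boiled samples and run them side by side next week as intended. For each lane, she should divide the cleaved capsid signal by the sum of the cleaved and uncleaved signals, then use the shortest digestion time at which that fraction reaches its plateau.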